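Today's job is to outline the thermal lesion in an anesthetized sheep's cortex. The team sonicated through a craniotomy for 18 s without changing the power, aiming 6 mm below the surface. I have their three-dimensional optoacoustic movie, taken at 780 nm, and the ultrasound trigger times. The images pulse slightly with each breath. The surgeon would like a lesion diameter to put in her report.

Outlining the brightest voxels could exclude the dead center, since coagulating brain can dim during heating, probably because scattering keeps light out. What I want is a rise that reverses before switch-off. I'll average baseline-normalized traces in thin, focus-shaped shells. Breathing will spoil curve fits, so I'll flag shells that climb and then drop faster than 5% per second during sonication. The outermost flagged shell brackets the diameter. This threshold has very little evidence behind it, and other groups' results are mixed, so I'll check it against histology before we report.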